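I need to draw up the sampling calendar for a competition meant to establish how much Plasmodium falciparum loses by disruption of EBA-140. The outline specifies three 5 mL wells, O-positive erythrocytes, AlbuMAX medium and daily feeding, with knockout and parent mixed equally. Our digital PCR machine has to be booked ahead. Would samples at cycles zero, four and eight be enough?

The spacing depends on how fast the loser disappears, and this outline measures that speed in only one setting. Selection against a mutant can be gentle in one setting and steep in the next, so a calendar built around the gentle case may suit an experiment that misses the point.

With this invasion ligand, AlbuMAX is the gentle case. Three dates would probably show a slight decline, and I would report a marginal cost. In human serum the knockout can be down to around 5% within five cycles. The difference is unexplained and the rate only roughly known, but my last sample there could be too low to quantify.

Because the cost depends so much on the supplement, the calendar must cover parallel arms in 0.5% AlbuMAX II and 10% compatible, non-immune serum, sharing a base medium and erythrocytes. I'll put four days at the front so that each line can adapt separately to each medium for two cycles. Then I'll sample at mixing and every 48 hours through cycle eight, fitting slopes only to quantifiable points. With three wells per medium and nine dates, I should book for 54 samples, plus standards.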